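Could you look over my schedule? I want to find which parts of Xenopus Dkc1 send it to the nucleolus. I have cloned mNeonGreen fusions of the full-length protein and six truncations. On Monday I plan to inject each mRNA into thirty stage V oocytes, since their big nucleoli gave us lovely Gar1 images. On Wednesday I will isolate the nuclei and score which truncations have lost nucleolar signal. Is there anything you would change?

Move the experiment to embryos. Full-length tagged Dkc1 enters oocyte nuclei without detectably accumulating in nucleoli, so your truncations would have no signal to lose. Those nucleoli already exist, and their Dkc1 sites are probably occupied and rarely vacated. Gar1 can join them, but that does not predict what its partner will do. Dkc1 does accumulate in embryos.

First, inject only the full-length fusion at the one- or two-cell stage, with Gar1 in siblings as your control. Start around 100–500 pg and settle on the lowest dose you can see clearly.

Next, image after gastrulation, about a day later. Divide nucleolar by nucleoplasmic intensity after subtracting background, and proceed only if the ratio is clearly above one.

Then add the truncations. Check that deletions of disordered regions leave partner-binding sites intact, and mutate those sites in separate constructs.

The oocyte failure rests on limited, qualitative evidence, and its cause is unproven. You can check it cheaply by putting the full-length mRNA into a few oocytes on Monday.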